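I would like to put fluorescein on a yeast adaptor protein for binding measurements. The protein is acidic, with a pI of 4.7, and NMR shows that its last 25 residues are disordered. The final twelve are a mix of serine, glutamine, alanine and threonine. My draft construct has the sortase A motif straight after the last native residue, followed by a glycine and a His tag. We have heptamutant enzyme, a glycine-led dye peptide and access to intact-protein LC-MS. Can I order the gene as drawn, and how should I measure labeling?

Labeling data of this kind arise because sortase cuts within its motif, releases the tag and joins the protein to your peptide. Substrate and product differ in mass, so they give separate peaks in a deconvoluted spectrum.

That exchange can be slow, even on a disordered tail, when aspartates and glutamates cluster immediately before the motif. Such a junction calls for a glycine spacer. Your final twelve residues are all uncharged, however, whatever the overall pI. The 25-residue tail also keeps the motif well away from the folded domain, so there is no steric reason for a linker. Order the gene as drawn and proceed as usual.

1. Keep the glycine that follows the motif, since it supports efficient cleavage.
2. Set up a small reaction at room temperature. Reasonable starting concentrations are 50 µM protein and 10 µM sortase.
3. Add the actual fluorescein peptide at the concentration you intend to use for the full batch. A trial with a large excess of triglycine could make labeling look faster than it will be.
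4. Quench a sample every 30 minutes for four hours and record its intact mass spectrum.
5. Calculate conversion from peak areas as product / (product + substrate + hydrolyzed protein). Hydrolyzed protein has lost the tag without gaining the dye. Count solvent adducts, such as acetonitrile at +41 Da, with their parent species.
6. Scale up, stop at the time when product leveled off in the pilot, and remove the enzyme and free dye.
7. Compare the labeled adaptor with native protein in a binding assay, because the dye and the remaining motif residues could affect its behavior.

The pilot will give you the incubation time for this particular protein. Nothing in your design gives you a reason to add more non-native residues beforehand.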